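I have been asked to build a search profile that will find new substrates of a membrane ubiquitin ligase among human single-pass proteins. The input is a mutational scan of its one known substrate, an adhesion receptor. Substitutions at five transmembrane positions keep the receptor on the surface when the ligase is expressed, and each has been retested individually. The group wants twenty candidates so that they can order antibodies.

A profile assumes that the ligase needs those five residues, and the scan doesn't tell me that. A substitution can remove something the ligase uses, or it can introduce an obstacle into a helix that only has to be acceptable. Both retest perfectly well. If these are obstacles, I would be searching the proteome for a motif that doesn't exist.

So my first request is one construct, with the entire hydrophobic segment changed to the same number of valines. We should keep the boundary anchors, both juxtamembrane regions and the cytoplasmic lysines, and confirm that surface expression is comparable to wild type. If it fails to assemble or reach the surface, I learn nothing about recognition.

We will stain it alongside wild type and a resistant tail truncation. Susceptibility is 1 − (log P − log B)/(log M − log B), using geometric mean staining with ligase (P), without ligase (M) and in receptor-negative cells (B).

If it stays susceptible, the replaced side chains are dispensable, the hits probably interfere, and I won't build the profile. Native valines would remain untested, but a polyleucine version can check them.

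If it resists, a sequence requirement gains support, especially if another ligase still removes it. I would then judge positions by their nonpolar and weakly polar substitutions. Nearly all should impair downregulation at a recognition site, with further effects three, four and seven residues away. Scattered hits that depend on the incoming residue stay out of the profile. We would add the candidates back to the valine helix, allowing that one residue may rescue only a little.

Either way, I want several juxtamembrane residues scanned on each side, since the determinant could lie there. None of this will prove direct contact.

For now, I can report that certain substitutions are incompatible with downregulation. The antibody order should wait.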